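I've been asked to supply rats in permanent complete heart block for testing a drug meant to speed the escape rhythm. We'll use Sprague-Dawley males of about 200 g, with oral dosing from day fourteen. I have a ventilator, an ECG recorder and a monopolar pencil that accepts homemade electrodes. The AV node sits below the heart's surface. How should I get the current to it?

My instinct is to go in after it, but that means heating metal inside something that has to stay leakproof. Cooked tissue clings to an electrode and comes away with it. With a needle in the heart, I could rip the myocardium as I lifted my hand, and much of the dosing group might bleed to death on the day of surgery.

I couldn't have guessed it from the anatomy, but current applied at the surface can destroy this node for weeks, so I needn't puncture anything. I'll polish a 0.8 mm wire to a smooth dome and lay it gently on the myocardium between the aorta and the fat pad beside its root. I mustn't go broader for better coverage, since 2 mm usually catches the aorta and kills the rat. I'll start at 25 W for 3 seconds in coagulation mode and look for P waves dissociated from a slow, regular rhythm. Other labs' experience is mixed, so before promising numbers I'll try a small batch and count how many of the whole batch are alive and blocked on day fourteen.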